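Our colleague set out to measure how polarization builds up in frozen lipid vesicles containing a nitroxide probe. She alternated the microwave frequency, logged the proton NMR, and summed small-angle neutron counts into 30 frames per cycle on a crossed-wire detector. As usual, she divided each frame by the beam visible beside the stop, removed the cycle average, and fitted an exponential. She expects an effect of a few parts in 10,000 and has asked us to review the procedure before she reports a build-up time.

Counts from a multiwire detector can carry a modulation tied to the framing itself, of order 7 × 10⁻⁴ per pixel and with a row-dependent phase. Concentrated in a beam spot, it passes for changing transmission and extends along the wires to low Q. Her division would spread it across the whole curve, and removing the cycle average would not eliminate it.

She should first undo the normalization and compare the spot's variation with the transmission change expected from NMR. For 3 mm of 94% deuterated material, that is only ΔT/T ≈ 0.1ΔP.

Next she needs a blank of matched buffer, counted to similar precision with the same microwave cycle, trigger, frames, geometry and beamstop. She should inspect the image for leakage and minimize it, repeating the vesicle run if the stop moves. Diluted vesicles would serve, at the cost of some signal.

For each run, on one scale, she should form Z(Q,k) by subtracting the cycle mean from frame k. The sums C = (2/30)ΣZ cos(2πk/30) and S = (2/30)ΣZ sin(2πk/30) reduce noise while preserving phase. Higher harmonics are needed only if the residuals demand them.

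To identify a detector contribution, she can plot atan2(S,C) across bright pixels and look for regular row-to-row steps. Radial averages from rows through the spot should also match those from strips away from it if the scattering is isotropic.

The decisive correction is to take vesicles minus buffer for both C and S at each Q, then refit. It holds provided the detector behaved the same way in both runs.

Finally, or if no blank is obtainable, she should fit the vesicle Z with her signal model, polarization-dependent incoherent scattering, and a smooth background in both Q and time, constraining bulk polarization by NMR. A constant offset will not suffice. Any difference between the two answers belongs in her systematic uncertainty.

Evidence for this effect comes from one detector, so her blank must settle its size and sign. If it is demonstrably negligible, she can skip subtracting it.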